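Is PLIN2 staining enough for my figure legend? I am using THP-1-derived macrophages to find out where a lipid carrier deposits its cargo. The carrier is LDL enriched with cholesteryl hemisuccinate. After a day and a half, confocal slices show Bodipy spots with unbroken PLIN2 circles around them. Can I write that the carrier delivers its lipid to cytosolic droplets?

Reading PLIN2 circles as droplets is standard, but with this carrier they can also surround endolysosomal lipid. Test those very spots by adding LAMP-2 to your stain and drawing line profiles through single slices. Set the threshold so that droplets in acetylated LDL-fed cells are negative. LAMP-2 peaking on both sides indicates an endolysosome, so count only PLIN2-positive spots lacking that ring. The evidence is from mouse RAW264.7 cells and labs differ, so check your THP-1 cells this way. Until then, write "PLIN2-decorated neutral lipid structures" and leave the compartment open.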